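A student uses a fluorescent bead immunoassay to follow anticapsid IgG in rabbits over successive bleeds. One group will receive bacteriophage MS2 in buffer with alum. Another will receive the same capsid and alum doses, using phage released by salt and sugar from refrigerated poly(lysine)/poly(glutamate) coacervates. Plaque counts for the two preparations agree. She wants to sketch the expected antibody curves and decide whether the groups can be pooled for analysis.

Particles that infect equally well can raise different amounts of antibody, whichever instrument reads the sera.

**Which curve should she draw lower?**

She should draw the coacervate group lower, despite cold storage and matching plaque counts. Although polycations can be adjuvants, residual chains here probably interfere, perhaps by hiding epitopes or occupying alum. The release solution might also affect alum. These explanations are unproven, and applying the sparse evidence to MS2 requires a pilot.

**What should that pilot contain?**

It should compare unheated phage in buffer, in release solution, in release solution plus polypeptides, and after coacervate recovery, all at matched doses. Each step adds one possible influence. A polypeptide-only group reveals signal unrelated to phage.

**Can she treat the two original groups as interchangeable?**

She should keep them separate. At a prespecified bleed, she should read serial serum dilutions on beads bearing intact capsids and calculate the geometric mean titer ratio, coacervate over free. Preservation requires its lower confidence limit to exceed a preset margin. A nonsignificant difference between curves does not establish that.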